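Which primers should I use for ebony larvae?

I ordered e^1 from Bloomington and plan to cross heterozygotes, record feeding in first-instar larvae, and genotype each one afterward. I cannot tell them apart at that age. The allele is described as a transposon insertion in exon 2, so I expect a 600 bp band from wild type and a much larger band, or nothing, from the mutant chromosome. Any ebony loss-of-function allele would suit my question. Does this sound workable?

That insertion is not a dependable target. Your e^1 homozygotes may also give 600 bp, making everything look wild type. Reports are mixed, so try dark adults before crossing, and drop the assay if that band appears.

Since any allele will do, order e^11. Find its roughly 500 bp deletion with overlapping amplicons, sequence the shortened one, and flank the breakpoints. If wild type gives 950 bp, mutants give about 450 bp. Make sure known heterozygotes give both. Confirm loss by western blot, since e^11 has no detectable Ebony protein despite elevated mRNA.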